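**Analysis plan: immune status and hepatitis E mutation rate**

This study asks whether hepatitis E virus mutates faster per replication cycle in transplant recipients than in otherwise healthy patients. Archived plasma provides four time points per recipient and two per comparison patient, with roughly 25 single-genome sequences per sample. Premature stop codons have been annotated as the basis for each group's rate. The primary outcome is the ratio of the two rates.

Score each distinct stop once per patient, across all dates together. Defective genomes can propagate, whereas chance recurrence is negligible at this depth, so tallying sequences could make longer persistence look like faster mutation.

Before merging, we will test for host editing. Any affected target sites will receive a separate rate, with repeats retained unless common descent is supported. For other sites, each group's rate will be 3N/T, where N counts events and T totals possible stop-creating substitutions across all its sequences. We will report the ratio with an exact interval.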